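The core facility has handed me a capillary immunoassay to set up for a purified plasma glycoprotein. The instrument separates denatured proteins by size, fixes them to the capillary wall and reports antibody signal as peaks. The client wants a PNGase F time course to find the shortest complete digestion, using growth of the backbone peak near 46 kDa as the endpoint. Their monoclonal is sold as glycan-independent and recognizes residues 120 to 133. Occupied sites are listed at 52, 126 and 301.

A quick report could call the digestion a failure, or blame degradation, precisely when the enzyme has worked. Site 126 sits inside the epitope. Releasing its glycan turns asparagine into aspartate, so the fully digested molecules could be invisible to this antibody. A capillary depends on antibody recognition just as a membrane does. Neither the supplier's description nor a contact map omitting 126 would show that the added charge is tolerated.

My setup needs the following steps.

1. I will ask whether binding after PNGase F has been demonstrated. Until it has, my predicted trace gets a dashed backbone peak labelled "protein expected, detection uncertain."

2. I will run every time point in parallel with an antibody directed far from all three sites. This will supply the endpoint, which is the earliest time when the higher forms have gone and the backbone peak has stopped growing.

3. I will run total-protein detection on the same digests, together with a mock digest and enzyme alone. PNGase F is about 35 kDa, and I need to locate its peak on this instrument.

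4. I will compare the readouts. A backbone peak seen by total-protein detection and the distant antibody, but missed by the client's antibody, means lost recognition. If both antibodies fail, I will check capture and detection, and stain a conventional gel. If the product is absent there too, I will suspect protein loss.

5. I will treat any EndoH comparison separately. It leaves asparagine bearing one sugar, so the signal may survive, but mostly complex plasma glycans would shift little. It cannot substitute for complete digestion.

I cannot be certain this antibody will fail, since the precedent is slight and the charge mechanism is only plausible. Should the client need an explanation, I will test binding to two synthetic epitope peptides differing only in asparagine or aspartate at 126.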